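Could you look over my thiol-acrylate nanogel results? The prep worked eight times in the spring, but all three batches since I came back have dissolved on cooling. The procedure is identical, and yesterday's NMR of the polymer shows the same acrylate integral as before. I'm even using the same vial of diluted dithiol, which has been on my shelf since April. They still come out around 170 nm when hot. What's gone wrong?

Your diluted dithiol has most likely oxidised since April. Air converts thiols to disulfides, which won't add to acrylates. The polymer still collapses into 170 nm particles when hot, but nothing holds them together on cooling, and your NMR argues against acrylate loss.

1. Run Ellman's assay on the old vial alongside a fresh dilution, remembering that there are two thiols per molecule. Even partial loss upsets the stoichiometry, and a spent solution can still smell strongly.
2. Repeat the prep with freshly diluted dithiol at one thiol per acrylate, in degassed water. Assay the parent bottle too, or open a new one. A parallel prep with the old stock would settle the matter.
3. If fresh thiol also fails, check the reaction pH and replace the base or catalyst, which may have aged over the same period. Around pH 8 suits the base-catalysed reaction.

Before working up, cool a small aliquot and measure it by DLS. Crosslinked particles should persist and usually swell, while a failed batch drops back towards the count rate of free polymer.

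I wouldn't rescue the old vial with TCEP, because leftover phosphine also reacts with acrylates. Make the dilution on the day, and keep the neat dithiol cold and tightly capped under nitrogen or argon.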